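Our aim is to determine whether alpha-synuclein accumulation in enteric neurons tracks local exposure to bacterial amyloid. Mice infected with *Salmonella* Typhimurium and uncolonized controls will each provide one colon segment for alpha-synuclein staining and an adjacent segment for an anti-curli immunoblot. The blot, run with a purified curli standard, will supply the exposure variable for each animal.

All blot samples will undergo three cycles of acid extraction, each comprising 500 µL of 90% formic acid added under a fume hood, 1 hour at −80°C, and 24 hours of lyophilization in acid-compatible apparatus. The input will be the twice-washed pellet from 50 mg of SDS-boiled colon powder. Final residues will be taken up in 50 µL of sample buffer and cleared, and 20 µL will be loaded unboiled. Wells will be transferred with the gel.

We specify this because one treatment leaves infected colon's anti-curli signal in the well even when the standard gives bands. Exposed mice could be counted as unexposed, distorting any association with alpha-synuclein. Well signal alone will be classed as inconclusive and viewed against identically handled controls.

Will this identify every exposed animal? It may not. Three cycles do yield CsgA monomer and dimer from infected colon, but not from every mouse. A gain over one cycle on the same material is not established, so we will try both on equal aliquots of one likely positive powder, looking for stronger bands on a shared blot. The primary analysis will use three-cycle extracts and compare alpha-synuclein between "CsgA detected" and "CsgA not detected" animals.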